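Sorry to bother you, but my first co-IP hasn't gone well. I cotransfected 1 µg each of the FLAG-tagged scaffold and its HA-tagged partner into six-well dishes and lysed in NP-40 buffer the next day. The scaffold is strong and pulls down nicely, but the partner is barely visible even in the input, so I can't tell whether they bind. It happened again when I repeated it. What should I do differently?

It's no bother. I'd sort out the partner's input signal before repeating the IP, and my best bet is weak expression. Transfect it with empty vector and with the scaffold, then blot the NP-40 supernatant, the pellet and a duplicate well lysed directly in SDS buffer. Include a known HA-tagged protein.

- If it's weak everywhere, sequence the plasmid, checking the Kozak sequence and tag frame, then try a fresh prep and harvest at 48 hours. If it stays faint, try the same tagged insert in a vector with a different 5′ untranslated region, since even a backbone that suits your scaffold may express the partner poorly. Rescue by 10 µM MG132 for four to six hours suggests instability, which moving the tag may help.

- If it's fine alone but weak with the scaffold, the plasmids are probably competing. Try 0.25 µg scaffold with 1.75 µg partner.

- If it's in the pellet, extraction is the problem. Try 300 mM salt plus a nuclease such as Benzonase, then dilute to 150 mM for the IP.

- If it appears only in the SDS lysate, suspect proteolysis. Use fresh inhibitors and keep everything cold.

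- If the HA control is also faint, check the transfer and replace the antibody.

Once the input is clear, repeat with a partner-only control to reveal sticking to the beads. If expression stays low, scale up to a 10 cm dish and pull down HA instead, since your abundant scaffold will be easier to detect.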